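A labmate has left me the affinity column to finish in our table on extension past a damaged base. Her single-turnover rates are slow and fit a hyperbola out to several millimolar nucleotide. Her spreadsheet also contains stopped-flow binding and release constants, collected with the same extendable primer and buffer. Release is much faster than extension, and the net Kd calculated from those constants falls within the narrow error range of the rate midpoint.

A rate midpoint equals the net Kd when binding equilibrates quickly and the rate simply tracks occupancy. Slow chemistry alone wouldn't convince me of that, because a second, weakly bound nucleotide might accelerate incorporation and push the midpoint severalfold higher. But she measured binding independently on the same primer, and the values agree, so there is no gap to explain. I'll keep the ordinary hyperbolic fit, enter its midpoint as the net Kd, and cite her binding data in the footnote. No further experiment is needed.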